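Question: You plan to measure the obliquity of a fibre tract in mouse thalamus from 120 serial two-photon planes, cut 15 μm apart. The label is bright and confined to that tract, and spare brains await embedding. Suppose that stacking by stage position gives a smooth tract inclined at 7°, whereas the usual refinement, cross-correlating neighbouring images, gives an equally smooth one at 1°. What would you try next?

Model answer: Tracing the wrong fibres is unlikely, as only one tract is labelled. The trouble is that a single observation, the shift from image to image, contains two unknowns: real change in the object and gradual movement of the reference frame. No processing can divide their sum without outside information.

Stage positions retain any specimen drift, which can reach a few hundred microns along one axis, probably through the blade's action. About 2 μm per cut would explain the whole 7°. Cross-correlation treats real obliquity as misalignment and pulls the tract upright. Neither angle can be trusted, and a third tissue-based algorithm would not help.

I would embed a spare brain among objects whose true shift is known to be zero, namely fluorescent spheres. With agarose beads about 90 μm wide, at a few hundred per plane, I would match centres across consecutive sections and estimate all plane offsets in a single uncertainty-weighted least-squares fit, anchoring one plane. After removing these offsets and verifying that unused beads do not lean, I would remeasure the tract with no further registration on tissue.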